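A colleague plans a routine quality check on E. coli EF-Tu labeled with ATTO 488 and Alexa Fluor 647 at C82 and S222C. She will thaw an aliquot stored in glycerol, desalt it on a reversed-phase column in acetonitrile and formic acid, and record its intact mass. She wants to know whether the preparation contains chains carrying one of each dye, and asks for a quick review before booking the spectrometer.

The plan is sound. Frozen aliquots of this construct deserve caution in single-molecule FRET, where unconfirmed experience links thawing to an occasional population at about 0.9 to 1 that could pass for the closed state. That work calls for fresh protein, or a thawed sample matching a fresh GDP histogram. Her column conditions unfold the protein, however, and its mass does not depend on how close the dyes were. She should go ahead with the stored aliquot and look for the protein mass plus both dye adducts.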